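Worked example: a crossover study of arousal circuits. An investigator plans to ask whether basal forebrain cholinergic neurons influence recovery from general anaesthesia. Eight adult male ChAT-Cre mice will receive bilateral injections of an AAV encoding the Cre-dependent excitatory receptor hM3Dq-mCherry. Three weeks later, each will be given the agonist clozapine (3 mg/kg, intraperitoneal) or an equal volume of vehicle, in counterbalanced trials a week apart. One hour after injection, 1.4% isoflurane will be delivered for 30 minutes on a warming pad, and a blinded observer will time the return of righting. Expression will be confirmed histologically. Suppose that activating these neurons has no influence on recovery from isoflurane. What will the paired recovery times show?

The obvious reading is that each mouse should right itself at about the same time in both trials. Activating the neurons does nothing to recovery, and each animal is its own control, so the paired differences should scatter around zero.

That requires the injection to do nothing else that affects waking. Could the agonist alter anaesthetic sensitivity by itself? With clozapine N-oxide, the concern would be the small fraction converted to clozapine. Here the mice receive clozapine directly, at 3 mg/kg, roughly thirty times the 0.1 mg/kg or so that can activate hM3Dq. At this dose it blocks native histamine H1, alpha-1 adrenergic and other receptors, and it sedates mice. Righting is tested about 90 minutes after injection, when substantial drug effect should remain, and that sedation will add to the effect of residual isoflurane.

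The warming pad limits any contribution from hypothermia, but leaves the sedation. Counterbalancing, blinding and histology cannot remove it either, because clozapine is present in every activation trial and absent from every vehicle trial. Separating the two requires mice expressing mCherry alone on the same schedule, preferably with a much lower dose, and a comparison of the clozapine-minus-vehicle differences between groups.

The expectation of equal times therefore fails. Recovery will most likely be slower after clozapine, by an amount that cannot be fixed in advance, and the delay could be wrongly credited to the cholinergic neurons.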